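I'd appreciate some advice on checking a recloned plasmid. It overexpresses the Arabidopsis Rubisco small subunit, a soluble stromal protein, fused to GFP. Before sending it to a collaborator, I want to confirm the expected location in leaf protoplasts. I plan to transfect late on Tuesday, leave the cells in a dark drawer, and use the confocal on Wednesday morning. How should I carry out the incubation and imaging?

Your usual dark incubation is adequate. It can mislead with an overexpressed multi-pass thylakoid protein, as it does with Arabidopsis SCY1-GFP, which enters chloroplasts but stays in the stroma unless the cells get light. You are confirming a known soluble stromal protein. Once imported, it has reached its compartment and has no thylakoid delivery step left to complete.

After transfection, gently resuspend the cells in 1 ml of W5 and leave them in the drawer overnight at your normal incubation temperature. Keep some untransfected cells alongside to show the background fluorescence.

On Wednesday, choose round, intact protoplasts and set the detector so that the signal is not saturated. Collect GFP and chlorophyll, and unmix them spectrally. Look for GFP within the chloroplasts, with little in the cytosol. Poor overlap with chlorophyll alone cannot distinguish stroma from envelope, so co-transfect TIC20-mCherry to mark the boundary.

If the GFP lies inside that boundary in the expected stromal pattern, accept the plasmid and send it.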